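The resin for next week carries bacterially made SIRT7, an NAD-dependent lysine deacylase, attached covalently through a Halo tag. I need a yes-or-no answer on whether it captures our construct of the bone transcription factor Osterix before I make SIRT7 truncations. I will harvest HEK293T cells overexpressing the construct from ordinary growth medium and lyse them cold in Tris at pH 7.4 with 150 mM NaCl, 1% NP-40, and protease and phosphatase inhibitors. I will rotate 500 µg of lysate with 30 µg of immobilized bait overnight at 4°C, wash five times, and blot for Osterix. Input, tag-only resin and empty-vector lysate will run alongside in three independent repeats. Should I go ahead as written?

The amount of bait looks generous. SIRT7 plus Halo is about 80 kDa, so 30 µg is roughly 0.4 nmol, or 0.75 µM if we assume half a milliliter. Even if only a fifth is properly folded and the dissociation constant is 1 µM, we would bind about 13% of the available Osterix. If Osterix makes up 0.1% of the lysate, that is around 65 ng from 500 ng. We could lose nine tenths over five washes and still see a band, so imperfect folding and moderate washing losses are tolerable.

Since SIRT7 is an enzyme, we might worry that it needs NAD or a heavily acylated partner. A few hundred micromolar cellular NAD, diluted about a hundredfold at lysis, leaves only a few micromolar. But sirtuins generally bind their substrate without NAD, and low cofactor at 4°C slows the turnover that would release it. Acylation may be sparse in ordinary medium, yet two whole proteins have far more contact surface available than one lysine provides. Nothing here suggests that we need added cofactor or deacylase inhibitors to test binding.

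Extraction could be incomplete, because Osterix is nuclear and 150 mM salt will leave some on chromatin. Recovering only a third of our assumed amount would still leave about 2 ng after those washing losses, within reach of a good antibody. The input lane will also show directly whether enough was soluble.

That leaves sticking during the overnight incubation. If each wash removes 90% of the free liquid, five reduce simple carryover about 100,000-fold, to picograms. Adsorption to Halo or the beads would appear on the tag-only resin, and antibody cross-reaction with the bait would appear with empty-vector lysate. Another lysate component could bridge the proteins, but that would still count as capture, which is all we are asking.

Yes, we should go ahead as written. I am fairly confident that this will give an interpretable answer before we make the truncations.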